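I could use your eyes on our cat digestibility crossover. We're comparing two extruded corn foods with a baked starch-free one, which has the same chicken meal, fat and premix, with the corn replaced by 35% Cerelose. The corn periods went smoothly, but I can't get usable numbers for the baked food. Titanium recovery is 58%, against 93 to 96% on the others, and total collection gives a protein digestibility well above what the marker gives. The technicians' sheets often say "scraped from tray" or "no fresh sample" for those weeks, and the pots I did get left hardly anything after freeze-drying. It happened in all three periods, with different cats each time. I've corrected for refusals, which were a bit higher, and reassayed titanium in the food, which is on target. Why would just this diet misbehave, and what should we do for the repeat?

Your cats very likely had osmotic diarrhea from the Cerelose. It is glucose, and 35% may outrun a cat's absorption and pull water into the gut. That fits the tray scraping and nearly empty dried pots. Uncollected stool explains the low titanium recovery and inflates digestibility by total collection.

High-glucose foods don't always cause diarrhea, and the threshold in cats is uncertain, so ask the technicians what the stools looked like, and calculate fecal dry matter if you have wet weights. I wouldn't use either digestibility estimate, since the marker can't correct for rapid transit or unrepresentative samples. Baking glucose with protein also causes Maillard damage, so true digestibility may have fallen too.

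For the repeat, drop the Cerelose. If the food must be starch-free, replace it with chicken meal and some fat, rebalance the minerals, and accept the different macronutrient profile. If it only needs to be corn-free, use pregelatinized rice or tapioca starch and extrude it like the others. Avoid sucrose or maltodextrin, which could bring the problem back.

Pilot the food in three or four cats for ten days, looking for formed stools, steady weight and titanium recovery above about 90% over the last five. If stools are firm but recovery stays low, check for unrecorded food spillage or vomiting and run a fecal titanium spike. Your corn data are probably usable, but analyze them separately and check for carryover in periods following the baked food.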